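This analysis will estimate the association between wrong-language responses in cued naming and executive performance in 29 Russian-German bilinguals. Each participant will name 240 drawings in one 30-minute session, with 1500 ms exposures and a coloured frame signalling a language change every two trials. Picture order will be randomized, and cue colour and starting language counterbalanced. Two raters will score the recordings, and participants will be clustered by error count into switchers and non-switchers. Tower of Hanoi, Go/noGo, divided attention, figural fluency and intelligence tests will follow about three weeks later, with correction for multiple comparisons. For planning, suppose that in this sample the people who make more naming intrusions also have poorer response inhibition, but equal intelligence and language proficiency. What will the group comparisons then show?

The switchers, who make more intrusions, should perform worse on Go/noGo, chiefly through more responses on no-go trials, while the groups will be similar in intelligence. Whether the inhibition difference survives correction will depend on its size: with about 15 people per group, it must reach roughly one standard deviation. The supposition makes no firm prediction for Tower of Hanoi, divided attention or figural fluency.

This pattern follows because clustering by error count sorts people on the very measure that tracks inhibition. Forced, speeded alternation is unlike conversation, but that would matter only if we were estimating how often people slip in everyday speech. Our question concerns cued naming, where every participant faces the same demands and the time pressure serves to expose differences in control. Inhibition is also measured on a separate task three weeks later, so passing fatigue in the naming session cannot account for the link.

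We will read the difference as an association between wrong-language responses in cued naming and weaker response inhibition, not attributable to intelligence or proficiency.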